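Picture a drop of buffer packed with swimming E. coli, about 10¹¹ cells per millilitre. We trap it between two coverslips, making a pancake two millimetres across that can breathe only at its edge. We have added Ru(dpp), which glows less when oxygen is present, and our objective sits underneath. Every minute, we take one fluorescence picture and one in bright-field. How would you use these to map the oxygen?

Begin with the bright-field pictures. In the middle, bacteria exhaust their oxygen, quit swimming and drop to the floor. They screen the glow, and your calibration would call that oxygen. Even equally dense standards miss the effect, because their cells remain mixed.

Find that dense patch, zoom in to confirm that swimming has ceased, and mark it anoxic, remembering that this is an inference. Do it again for every picture, because the boundary moves. Then translate brightness into oxygen only in the surrounding ring of swimmers.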